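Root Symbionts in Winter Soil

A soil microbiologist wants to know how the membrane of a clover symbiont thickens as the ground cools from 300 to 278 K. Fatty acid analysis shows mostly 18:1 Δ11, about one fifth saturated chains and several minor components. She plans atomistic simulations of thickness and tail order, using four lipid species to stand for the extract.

Minor chains help keep natural bilayers fluid by varying length and kink position. A model containing only dominant native chains can therefore become too ordered, particularly when cold. To compensate, represent the unsaturated chains with 18:1 Δ9, whose more central kink disturbs packing more than Δ11 does. Also hold saturation at the measured fifth by including lipids with no saturated chain, since one palmitoyl per lipid would force half. Evidence is mixed across laboratories, so check thickness and order against a full-composition simulation at several temperatures, including the coldest.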